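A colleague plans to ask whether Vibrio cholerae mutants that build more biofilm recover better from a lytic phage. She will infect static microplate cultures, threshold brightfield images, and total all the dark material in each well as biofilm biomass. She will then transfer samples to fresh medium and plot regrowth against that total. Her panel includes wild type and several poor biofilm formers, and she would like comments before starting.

Some biofilm-defective V. cholerae mutants, including one without the matrix polysaccharide VPS, respond to at least one phage by forming aggregates that wild type does not. Any that pass her threshold would enter the regrowth plot as biofilm. She should add phage-treated ∆vpsL wells and score them throughout the run. If they read near zero against wild type, her scoring stands. If they read appreciably, she should apply one object-area cap to all wells that removes those aggregates and keeps wild-type biofilms, or label matrix if none does. I would approve the plan with that control added.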